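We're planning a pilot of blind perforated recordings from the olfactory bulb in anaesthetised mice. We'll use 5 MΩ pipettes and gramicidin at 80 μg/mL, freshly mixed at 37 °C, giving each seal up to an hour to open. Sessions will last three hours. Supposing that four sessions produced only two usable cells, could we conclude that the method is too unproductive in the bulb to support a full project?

Not from that alone. Cells per session measures your schedule as well as your preparation. When each failed attempt is allowed a large share of the available time, few attempts get made. If the successful ones finish quickly anyway, a workable method can look hopeless.

Your hour is an allowance typical of slices, and it permits fewer than three failures per session. In superficial cortex of living mice, the solution you describe gives usable access within about 10 minutes of sealing. Patches still above 100 MΩ series resistance by then reportedly never become usable. Should the bulb behave similarly, you would be wasting 50 minutes on each failure and might cancel a feasible project. It may not behave similarly, because the cortical speed is unexplained, the cutoff reflects one laboratory's experience, and other cell types may need longer.

Have the pilot settle this. Time every attempt from gigaseal, measure resistance every 30–60 seconds with −10 mV steps, and plot all the curves. Follow a few slow patches for the whole hour. If they become usable, the bulb needs a later deadline. If the good ones are below 100 MΩ by 10 minutes and the rest stay poor, change pipettes at 10 minutes from then on, and judge the yield on that schedule.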